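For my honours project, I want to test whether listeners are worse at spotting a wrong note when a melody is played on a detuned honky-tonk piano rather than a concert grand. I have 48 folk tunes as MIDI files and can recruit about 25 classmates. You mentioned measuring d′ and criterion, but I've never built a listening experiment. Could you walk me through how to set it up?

Have everyone hear both pianos in separate blocks, judging whether each melody contains a wrong note. Blocking matters because honky-tonk makes everything sound slightly wrong, and listeners need a chance to settle on a standard for each piano.

Cut the tunes to phrases of about eight seconds, keeping four for practice and 44 for testing. Make an intact and an altered version of each, moving one note by a semitone or two so it falls outside the key. Vary its position, avoiding the first few notes and the last. Render both versions on both pianos as WAV files, matching tempo and loudness. MuseScore or FluidSynth will do, as General MIDI includes both instruments. If you care about detuning alone, layer two copies of the grand tuned about 10 cents sharp and flat instead.

Each listener hears every tune once per piano, giving 88 trials in four blocks of 22, half altered in each. Assign versions so that the first hearing doesn't predict the second, and rotate them across listeners. Half your classmates get grand, honky-tonk, honky-tonk, grand, and the rest get the opposite.

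Build it in PsychoPy Builder, using the same wired headphones and volume in a quiet room. Tell people that half the tunes contain one wrong note, and give practice with feedback on each piano. Collect answers on a six-point scale from "sure intact" to "sure wrong", saving listener, block, tune, piano, version and response, plus years of musical training. Allow 30 minutes. Once you have ethics approval, pilot on three or four people, aiming for about 80% correct on the grand. If it's too easy, alter shorter notes or use in-key errors.

Split the scale in the middle to get hit rates (H) and false alarm rates (F) per person and piano, adding 0.5 to each count and 1 to each total to avoid infinities. Then d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. Compare pianos with paired t-tests, where 25 people gives about 80% power for an effect of 0.6 standard deviations of the differences. Lower d′ means worse detection, while lower c means greater readiness to say "wrong".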